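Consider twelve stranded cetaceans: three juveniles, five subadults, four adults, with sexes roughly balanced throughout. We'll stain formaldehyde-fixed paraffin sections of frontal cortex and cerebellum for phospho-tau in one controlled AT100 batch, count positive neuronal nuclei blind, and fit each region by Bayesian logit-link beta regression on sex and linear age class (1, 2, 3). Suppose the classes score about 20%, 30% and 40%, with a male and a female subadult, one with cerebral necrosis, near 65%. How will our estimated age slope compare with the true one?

Our regression fits a straight line to the logit of the mean positive fraction, and an animal's pull on the slope depends on how far its age class lies from the sample mean. With three juveniles, five subadults and four adults, that mean is 2.08, so we get the slope almost entirely from the contrast between juveniles and adults. Scores of 20%, 30% and 40% correspond to logits of about −1.39, −0.85 and −0.41, a rise of roughly 0.5 per class.

We might wonder whether the two animals near 65% could tilt this line, but to do much they would have to sit at one end of the age range, and both are almost exactly at its centre. Each lies about 1.5 logits above its class, and a rough least-squares calculation has them together lowering the slope by only 0.04. Since one is male and one female, they also have little effect on the sex term. Whether or not necrosis explains one of the scores, they mainly raise the intercept and lower the fitted precision, which widens our credible interval and flattens the line slightly more. These shifts are small beside a standard error of roughly 0.2.

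We therefore expect our estimated slope to be close to the true one, within the uncertainty of twelve animals: about 0.4 to 0.5 logits, or roughly 1.5 to 1.6 times the odds of a nucleus staining positive with each step in age class.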